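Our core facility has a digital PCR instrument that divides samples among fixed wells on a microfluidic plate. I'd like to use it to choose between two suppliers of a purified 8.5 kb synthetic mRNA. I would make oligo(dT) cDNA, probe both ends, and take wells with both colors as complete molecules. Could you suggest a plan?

Change the reverse transcription first. Any oligo(dT) cDNA that stops early carries only the 3′ target, even if its template was perfect. In droplet systems, this route can miss half or more of the intact molecules at around your length. Your plate would receive the same incomplete cDNA.

Load the RNA with your instrument's one-step mix, so that copying follows partitioning. Apply a Poisson correction for coincidental pairs: linked copies per well = ln(E × N/(F × G)), where N counts all valid wells, E those with neither signal, and F and G those lacking each respective signal. Express this relative to the average copies per well of the two targets.

Close agreement with electrophoresis is achievable in droplets, but findings vary by laboratory, and one-step chemistry can drop regions too. Qualify your plate with replicates of a nearly intact RNA having identical target spacing. Keep positives well under 20% and include a reaction lacking reverse transcriptase. If integrity reads much lower than by electrophoresis, recheck that RNA's ends, then try another workflow. If it matches, go on to compare the suppliers.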